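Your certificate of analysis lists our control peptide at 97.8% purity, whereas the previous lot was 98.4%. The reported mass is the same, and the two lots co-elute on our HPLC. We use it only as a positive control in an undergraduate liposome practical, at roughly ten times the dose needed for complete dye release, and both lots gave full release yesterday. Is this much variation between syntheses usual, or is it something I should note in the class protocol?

Yes, that much variation is usual. A difference of 0.6 percentage points is well within what you'd expect between syntheses, and can come simply from which fractions were pooled or how small peaks were integrated. The matching mass, co-elution and full release all support using the new lot as before, and at a tenfold excess the difference won't affect the students' results.

The class protocol needs no note or dose change. Just record the lot number in your prep records and keep the certificate.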